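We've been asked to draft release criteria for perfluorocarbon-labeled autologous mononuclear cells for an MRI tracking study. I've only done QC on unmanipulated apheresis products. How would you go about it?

I'd keep your apheresis panel and add tests for culture and labeling. These are starting limits to agree with QA and your regulator:

- Require viability of at least 70%, dose within range, chain of identity and CD45 purity, with subsets reported.
- Release on a negative Gram stain and endotoxin below 5 EU/kg for intravenous dosing, with sterility cultures pending and a plan for positives. Ask whether mycoplasma testing is required.
- Measure fluorine per cell by NMR, often around 10^11 atoms or somewhat below, setting the minimum from your MRI detection limit.
- Report monocyte recovery separately, since overnight labeling can sharply reduce CD14+ cells despite good viability. They may stick or lose surface CD14, so also count by CD33 and HLA-DR.

Set final limits from at least three full-scale runs with identically cultured unlabeled controls, also validating free emulsion removal, cell function and hold time. Include patient material, since monocyte content can affect uptake. If NMR can't finish before infusion, propose reporting it for information only.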